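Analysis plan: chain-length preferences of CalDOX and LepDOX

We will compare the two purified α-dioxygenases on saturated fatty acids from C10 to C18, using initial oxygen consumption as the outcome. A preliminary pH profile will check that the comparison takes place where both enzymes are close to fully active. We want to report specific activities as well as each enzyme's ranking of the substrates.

All substrate comparisons will use 0.1 M Tris–HCl at pH 7. Conventional 0.1 M phosphate gives much lower activity with these enzymes than Tris or acetate at equivalent pH. That loss is not established to be the same across substrates, so we will not rely on normalization to cancel it.

The preliminary profile will use individual 0.1 M buffers, with sodium acetate covering pH 4–6, Tris–HCl covering pH 7–9 and glycine–NaOH covering pH 9–10. Davies universal buffer is excluded because it replaces the broad pH 6–9 plateau with low activity detectable solely at pH 7.

Profile reactions will contain 2 mM myristic acid and 1% (v/v) Triton X-100 at 25 °C. Reaction pH will be verified throughout, as Tris at 7 and acetate at 6 are weak buffers. Each buffer will form its own series, and differences at a shared measured pH will be reported as buffer effects without pooling.

Specific activities and chain-length rankings will be calculated from the pH 7 Tris–HCl rates.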